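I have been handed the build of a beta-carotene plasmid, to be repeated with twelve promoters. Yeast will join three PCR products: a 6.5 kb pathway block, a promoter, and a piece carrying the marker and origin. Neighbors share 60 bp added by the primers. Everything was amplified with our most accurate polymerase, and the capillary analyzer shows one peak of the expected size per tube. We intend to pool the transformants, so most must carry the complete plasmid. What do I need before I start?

Recombination depends on the last 60 bp at each end, so I should ask what I know about those bases. So far I know very little. Long PCR products can have incomplete ends, and one overlap is under 1% of my pathway block, within the analyzer's sizing error. The enzyme's fidelity rating describes miscopied bases and tells me nothing about finished ends. Nor will selection protect the pool, because yeast can close up the marker and origin without the pathway.

I need a reaction that works only when the ends exist.

1. I will order primers of about 20 nucleotides matching the outermost bases of every fragment. My tailed primers would put back whatever was missing, so I cannot use them.
2. I will re-amplify each purified, diluted fragment beside a water blank and, if anyone has one, a finished plasmid containing the same primer sites.
3. If the plasmid amplifies and the fragment does not, I will suspect the ends. If neither works, I will fix the assay. A band means only that some molecules are complete.
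4. I will remake any failure from its original template with a different polymerase, starting with PrimeSTAR GXL, and test again. This is the decision that matters most. I can accept slightly lower fidelity to get DNA that will recombine.
5. I will transform about 50 fmol of each passing piece, which is roughly 215 ng of the pathway block.
6. Before pooling, I will run PCR across every junction in a sample of colonies and calculate the fraction that are complete. If both junctions around one piece keep disappearing, I will remake that piece. Any plasmid kept for reuse gets sequenced.

The evidence for this explanation is narrow and indirect, so I will let my own test decide. Fragments that pass can stay with our usual enzyme.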